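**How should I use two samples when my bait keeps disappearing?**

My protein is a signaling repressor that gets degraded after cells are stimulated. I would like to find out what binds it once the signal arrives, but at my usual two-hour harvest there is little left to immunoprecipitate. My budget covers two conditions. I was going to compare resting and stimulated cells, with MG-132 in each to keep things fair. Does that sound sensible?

Shorten the stimulation and run both conditions without MG-132. Proteasome inhibition can suppress recruitment of a genuine partner even while your bait and positive control look better, and equal dosing cannot restore that lost difference.

Pick the harvest from a small inhibitor-free time course, blotting for bait and any known partners. Tolerate some degradation, start with more cells, and normalize background-subtracted partner signals to precipitated bait.

Little is known about how often this interference occurs. Before dismissing any candidate tested only with MG-132, repeat the test with and without it side by side.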